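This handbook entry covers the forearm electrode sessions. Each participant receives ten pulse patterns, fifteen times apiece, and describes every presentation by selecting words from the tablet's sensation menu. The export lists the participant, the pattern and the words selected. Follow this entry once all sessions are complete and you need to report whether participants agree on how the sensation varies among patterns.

1. Tabulate each participant's word proportions by pattern, using only felt trials, so that detection failures do not distort the descriptions.
2. Within each participant, compute √Σ(difference in proportion)² across words for all 45 pattern pairs. People label the same change with different words, so word-by-word correlations can understate agreement even after baseline subtraction. Distances ignore which words changed.
3. Omit each pattern's distance from itself, because shared zeros inflate correlations.
4. Correlate the distances between every two participants and report the mean Pearson's r. This measures whether they find the same patterns relatively similar or different.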